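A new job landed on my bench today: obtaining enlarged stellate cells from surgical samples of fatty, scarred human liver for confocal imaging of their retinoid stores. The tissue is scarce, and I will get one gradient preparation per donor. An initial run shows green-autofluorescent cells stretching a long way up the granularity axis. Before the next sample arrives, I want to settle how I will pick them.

I am tempted by the top of that cloud, but in mice those cells mostly arrive opaque, glowing throughout instead of in droplets. I will therefore cap side scatter and keep the medium band. To see that band, I need a linear scatter axis, preferably from the 561 nm laser. Human cells are untested, and the mouse evidence is slim, so I will inspect a small sort from each band and draw the limit where opaque cells take over. Until I have counts, I will assume only half my collected cells are intact.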